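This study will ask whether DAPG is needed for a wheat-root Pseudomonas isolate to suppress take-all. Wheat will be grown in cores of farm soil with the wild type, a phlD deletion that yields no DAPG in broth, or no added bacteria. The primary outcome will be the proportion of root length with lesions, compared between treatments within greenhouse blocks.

Declaring DAPG unnecessary because the phlD mutant still protects would overlook its remaining ability to convert phloroglucinol. In GacA-deficient P. protegens, supplied phloroglucinol restores DAPG on agar without phlD, and pea protection weakens without phlA but not without phlD. That pattern is not established in farm soil or with GacA intact, so we will test for it.

We will add an in-frame deletion of the later-acting phlA in the same isolate. The primary contrasts will compare each deletion with the parent in the cores.

All three strains will also receive 50 µg/mL phloroglucinol in potato dextrose agar, alongside solvent and phloroglucinol-only controls. We will measure DAPG and fungal inhibition.

If only phlA loss weakens suppression, and feeding rescues only the phlD mutant, we will suspect an external precursor and check by complementation, colonization counts and soil assays for both compounds. Weakening by both deletions will point to internal synthesis. We will report the isolate's own DAPG as probably dispensable only if neither weakens suppression.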